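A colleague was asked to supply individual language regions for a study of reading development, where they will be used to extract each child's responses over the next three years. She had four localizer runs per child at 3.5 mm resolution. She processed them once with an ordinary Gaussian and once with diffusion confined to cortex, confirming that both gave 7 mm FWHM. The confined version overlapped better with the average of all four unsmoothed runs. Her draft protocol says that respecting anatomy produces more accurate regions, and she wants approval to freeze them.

The regions should not be frozen yet, because the two pipelines did different amounts of smoothing. FWHM measures spread along available connections, and confining diffusion removes many of them. With voxels about as thick as cortex, this kernel ideally averages about 27 voxels in a volume but only nine in a sheet. Her reference is unsmoothed and contains the tested runs, so it probably rewards whichever pipeline does less. Every later measurement would inherit that choice.

I would ask for these revisions, of which the two added controls matter most.

1. Add no smoothing as the first control, and run both methods at 3, 6, 9 and 12 mm alongside the present width. Score each run against a reference built from the other three.
2. Pass many unit-variance white noise images through each child's actual grid and graph, including any resampling. At each gray matter voxel, calculate N = 1/variance across the outputs. This is the effective number of voxels averaged.
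3. As the second control, narrow the Gaussian until its median N equals that of the confined smoother. Real noise is spatially correlated, so check this approximate match against residual variance in the localizer data.
4. Plot Dice overlap, correlation and absolute error against N.
5. Separately assess between-run reliability and the share of active voxels in gray matter. A repeatable region is not necessarily an accurate one.

If confinement wins at matched N and also beats no smoothing, she has good grounds for defining the regions that way. If both methods follow one curve, the amount of averaging suffices to explain her finding. If neither beats no smoothing, confinement merely degraded agreement less, and unsmoothed regions deserve consideration. Until then, the protocol can claim only better agreement at equal FWHM, possibly reflecting weaker effective smoothing.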